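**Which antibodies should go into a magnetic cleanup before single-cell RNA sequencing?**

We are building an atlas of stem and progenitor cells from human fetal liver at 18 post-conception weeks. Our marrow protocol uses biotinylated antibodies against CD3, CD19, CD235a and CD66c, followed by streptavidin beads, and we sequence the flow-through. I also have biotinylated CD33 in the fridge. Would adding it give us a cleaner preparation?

Leave CD33 out, and take CD66c out too until you have tested it. Although CD66c is associated with granulocyte commitment in marrow, both antigens are common across second-trimester liver CD34+ cells. Your magnet could retain a substantial part of the population you want to describe, and sequencing the flow-through would not show what was missing.

First, run undepleted cells on a cytometer with each cocktail clone in a different color. Use Fc block and fluorescence-minus-one controls made from the fetal sample. For each donor, ask what proportion of CD34+CD38−CD45RA−CD90+CD49f+ cells binds each antibody.

Because bead capture does not follow a fluorescence threshold exactly, also split a small aliquot and deplete with and without the antibody in question. Using equal inputs and counting beads, calculate the added loss as 1 − (stem cells recovered with it/stem cells recovered without it). Restore the antibody only if that loss is negligible. Check the ingredients of commercial cocktails as well.

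There are no dependable reference percentages for this, and expression does not prove that the captured cells engraft. For an atlas, though, losing them would bias the result either way.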